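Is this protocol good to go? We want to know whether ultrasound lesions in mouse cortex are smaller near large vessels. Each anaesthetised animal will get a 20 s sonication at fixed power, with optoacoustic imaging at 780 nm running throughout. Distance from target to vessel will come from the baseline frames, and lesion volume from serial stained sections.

The thing to examine is that you're imaging tissue while changing its optical properties, which can break the link between brightness and damage. Coagulating brain can lose signal in mid-sonication, probably because scattering keeps light from the core. Experience varies among labs, so anyone sizing lesions from those frames should check for it.

It may well happen in your animals, but it can only mislead you through images taken after heating begins. Your distances are measured before that, and your volumes come from histology, so neither variable is touched.

Run it as written. Measure the distances at baseline, multiply summed lesion areas by section spacing, and compare volume with distance across animals.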